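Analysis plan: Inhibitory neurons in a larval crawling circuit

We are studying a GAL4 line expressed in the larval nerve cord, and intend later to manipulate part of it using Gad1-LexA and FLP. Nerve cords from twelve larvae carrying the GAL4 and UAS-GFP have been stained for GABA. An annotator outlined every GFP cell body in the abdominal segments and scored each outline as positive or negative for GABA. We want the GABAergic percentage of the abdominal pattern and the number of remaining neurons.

The usual calculation divides the GABAergic count by the parent count and subtracts for the remainder, which fails if the first count includes cells absent from the second. That can happen when a flip-out intersection and its parent are counted in different genotypes with different reporters. In this dataset, GABA was scored within the GFP outlines of each specimen. All positive cells belong to the counted pattern, so we will use the usual calculation.

For each larva, the percentage will be 100 times the number of GABA-positive outlines divided by the total number of outlines. The remainder will be that total minus the positive outlines. No further genotypes are needed to support either figure.

The larva will be the unit of replication. We will plot all twelve values for each measure and report their mean and standard deviation, along with the genotype, segments examined and staining criterion. Remaining neurons will be described as GABA-negative, since this stain does not identify their transmitter. The results will be stated as the composition of the abdominal GFP pattern.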